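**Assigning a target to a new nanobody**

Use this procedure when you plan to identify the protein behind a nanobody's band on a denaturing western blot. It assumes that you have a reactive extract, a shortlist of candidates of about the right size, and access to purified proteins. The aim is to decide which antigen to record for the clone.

1. Run each candidate alone and with its natural partner, in matched amounts, beside the extract. Single lanes can miss a target: chromatibody gives a histone-sized band but binds only paired H2A–H2B. How widely this occurs is unknown.
2. If only the pair reacts, incubate each blotted subunit with its soluble partner before probing. Also compare subunits and complex by ELISA, coating at 10 µg/ml. Both assays test partner dependence.
3. Record the complex if both confirm it, or the subunit if one reacts alone. If no purified sample reacts, test native binding next.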